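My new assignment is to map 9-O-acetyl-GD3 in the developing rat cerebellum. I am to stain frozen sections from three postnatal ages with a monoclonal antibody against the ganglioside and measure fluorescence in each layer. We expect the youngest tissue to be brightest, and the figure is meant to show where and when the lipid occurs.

My figure would name a molecule, so I need to know what the antibody binds here. In human pre-B leukemia cells, antibodies against this ganglioside detect numerous proteins on blots, including a nucleolin-containing band around 100 kDa. Related antibodies bind glycoproteins in T cells. That does not establish protein staining in rat cerebellum, but it is a reason to check.

I will reserve tissue at each age for lysates. Replicate blot strips will receive active or inactive 9-O-acetylesterase, followed by the antibody. I also need an isotype control, plus esterase-inactive hemagglutinin-esterase Fc to verify acetyl removal. Bands that vanish only with active enzyme would be O-acetylated proteins that might add to my images. Persistent or isotype-positive bands would mean other binding or background, while a blank blot would make a protein contribution less likely.

For the ganglioside, I will try immuno-overlay of chromatographed lipids extracted without alkali. Finding it will not assign each layer's fluorescence to it. I will caption the map as antibody reactivity and claim the lipid only at ages where the extract confirms it.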